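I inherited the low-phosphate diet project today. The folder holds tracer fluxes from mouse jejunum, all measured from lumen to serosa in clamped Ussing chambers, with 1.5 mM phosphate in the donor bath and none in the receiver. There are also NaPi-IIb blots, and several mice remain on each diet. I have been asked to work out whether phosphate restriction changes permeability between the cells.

Can I just divide these fluxes by 1.5 mM? That is about thirty times the carrier's Km, but this only tells me it is running near capacity. I have no idea how that capacity compares with diffusion, and a faint band would not tell me. Worse, restriction may increase carrier activity, which I would misread as leakier junctions.

I need the mirror experiment. From each remaining mouse, I will run one piece as before for Jab and its neighbor with both gradient and tracer reversed for Jba. At zero voltage, diffusion alone should make them equal, so I will put a confidence interval on their ratio.

Any surplus, Jab − Jba, is my active estimate. I will compare diets using P ≈ Jba/(1.5 mM), remembering that secretion or pinched edges could raise it. The old files get labeled as apparent total permeability.

There is too little evidence to borrow an active fraction and correct those files. I also cannot attribute a surplus to NaPi-IIb without blocking or deleting it.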